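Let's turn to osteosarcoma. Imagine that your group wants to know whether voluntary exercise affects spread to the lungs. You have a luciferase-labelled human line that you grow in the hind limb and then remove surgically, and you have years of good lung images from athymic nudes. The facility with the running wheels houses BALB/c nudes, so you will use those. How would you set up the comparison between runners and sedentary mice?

Most people would keep the imaging endpoint and add a few mice for safety, but more mice cannot make a tiny lesion brighter. Your luminescent fraction equals incidence times sensitivity. If the new strain grows smaller deposits, sensitivity can approach zero while incidence hardly moves. With Ewing sarcoma, roughly half or more of BALB/c nudes may harbor metastases that the camera misses altogether.

Will osteosarcoma do the same? We don't know. The evidence is slim, and labs do not all see the same thing, so test it. Take about ten sedentary animals, preferably with the old strain beside them, and remove the primaries at equal volumes. Image the lungs, fix every one, and examine stained sections at regular intervals. Then ask how many of the lungs containing tumor gave off detectable light.

Build the exercise experiment around the microscope from day one, and put the incidence you see on slides into your power calculation. To distinguish 50% from 25%, at 80% power and two-sided 5% significance, you would need about 58 evaluable mice per group.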